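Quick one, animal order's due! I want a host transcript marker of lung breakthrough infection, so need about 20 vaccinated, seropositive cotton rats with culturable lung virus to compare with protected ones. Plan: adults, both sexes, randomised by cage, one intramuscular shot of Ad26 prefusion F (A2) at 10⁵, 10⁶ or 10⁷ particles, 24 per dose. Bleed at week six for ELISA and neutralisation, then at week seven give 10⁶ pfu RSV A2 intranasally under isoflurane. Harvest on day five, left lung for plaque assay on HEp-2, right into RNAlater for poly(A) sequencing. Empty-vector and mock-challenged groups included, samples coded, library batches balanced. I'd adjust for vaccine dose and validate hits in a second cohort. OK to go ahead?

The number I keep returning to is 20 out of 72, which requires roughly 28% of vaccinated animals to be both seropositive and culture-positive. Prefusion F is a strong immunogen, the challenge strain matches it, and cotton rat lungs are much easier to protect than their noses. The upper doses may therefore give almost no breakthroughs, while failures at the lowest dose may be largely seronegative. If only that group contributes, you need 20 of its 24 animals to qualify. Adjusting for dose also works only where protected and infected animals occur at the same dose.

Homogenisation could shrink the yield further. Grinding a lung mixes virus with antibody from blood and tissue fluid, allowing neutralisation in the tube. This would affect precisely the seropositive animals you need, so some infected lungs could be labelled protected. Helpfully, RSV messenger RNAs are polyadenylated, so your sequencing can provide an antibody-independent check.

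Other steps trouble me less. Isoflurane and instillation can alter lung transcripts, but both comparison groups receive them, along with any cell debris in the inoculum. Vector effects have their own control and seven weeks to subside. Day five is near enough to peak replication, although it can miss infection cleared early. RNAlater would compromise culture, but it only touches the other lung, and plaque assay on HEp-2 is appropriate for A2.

Viral reads can flag mislabelled lungs, but they cannot supply culture-positive cases. So is there any dose at which responders fail against A2? There may be almost none, because seroconversion and matched lung protection could arrive together. I need to weaken protection without removing the antibodies, which points to the challenge strain. Subgroup B should be somewhat less well controlled by an A2 response, although conserved F means that only weak responders are likely to break through.

I would hold the full order, change to subgroup B at a standard 10⁵ pfu, and pilot marginal vaccine doses in two- to threefold steps from 10⁵ to 10⁶ particles. Choose a dose giving both outcomes among seropositive animals, and let its observed breakthrough rate determine how many you need for 20 cases.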